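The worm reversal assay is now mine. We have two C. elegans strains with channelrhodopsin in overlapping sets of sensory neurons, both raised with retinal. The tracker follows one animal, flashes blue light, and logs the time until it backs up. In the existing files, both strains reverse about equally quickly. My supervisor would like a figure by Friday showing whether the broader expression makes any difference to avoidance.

So far I only know that they match when their neurons are driven abruptly. Gradual activation might pull them apart. I'll counterbalance flashes with a slow linear rise from darkness, identical for both strains, aiming for at least seven rises per worm with rests between them. For each worm I'll compute median latency and SD divided by mean, then compare strains on both, since unreliable timing is a phenotype too. Failures to reverse get censored at cutoff. I'm borrowing from sparse mouse evidence, so I'll pilot it before promising a difference.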